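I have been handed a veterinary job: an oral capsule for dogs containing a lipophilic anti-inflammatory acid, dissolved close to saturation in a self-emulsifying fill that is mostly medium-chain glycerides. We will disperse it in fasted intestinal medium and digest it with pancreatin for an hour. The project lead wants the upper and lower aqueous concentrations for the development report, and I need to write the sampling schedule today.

The usual schedule takes a starting sample and a 60-minute sample, but both can miss the minimum. Fine droplets stay in the supernatant after benchtop centrifugation, so nearly all the drug may count as aqueous before digestion. Within minutes of adding enzyme, much of it can enter a dense oil and some precipitate, then partly return. The endpoint would show me the recovery.

I will therefore take my high sample just before adding pancreatin and my low sample about 5 minutes afterwards, inhibiting lipase immediately. Both will spin at 9,800 g and 37 °C for 15 minutes, and I will pipette clear of the oil just above the pellet. Uncentrifuged aliquots will give me totals. Percent aqueous is 100 × aqueous concentration / total concentration, corrected for enzyme and titrant dilution.

This timing rests on one acid and its salts, and canine conditions may shift it. If material allows, I will first sample a pilot during dispersion and at 5, 10, 15, 30 and 60 minutes, then use its minimum.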